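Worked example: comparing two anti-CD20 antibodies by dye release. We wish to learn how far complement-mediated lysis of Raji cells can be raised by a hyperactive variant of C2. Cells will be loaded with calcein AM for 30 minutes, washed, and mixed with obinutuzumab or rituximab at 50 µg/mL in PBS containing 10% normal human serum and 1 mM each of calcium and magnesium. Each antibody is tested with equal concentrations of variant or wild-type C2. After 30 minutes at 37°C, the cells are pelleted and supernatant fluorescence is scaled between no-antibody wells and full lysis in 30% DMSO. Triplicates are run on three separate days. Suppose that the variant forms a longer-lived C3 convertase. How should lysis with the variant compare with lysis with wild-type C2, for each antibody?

I start with the signal, which is calcein escaping through damaged membranes. Spontaneous leakage and serum fluorescence also contribute, but the no-antibody wells account for both. If the variant did nothing, its wells would match those with wild-type C2. Could it raise release without antibody? C2 needs deposited C4b to form a surface convertase, so I expect little of that, and no-antibody wells containing each C2 would reveal it.

Could a real gain be hidden? If rituximab already lysed nearly every cell, there would be no room for improvement. However, Raji cells carry complement regulators, including CD55 and CD59, and 10% serum limits the complement supply, so partial lysis is more likely. Convertase decay is then a real constraint, and slowing it should yield more C3b, more C5 cleavage and more pores.

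I also wonder whether omitting blood cells exaggerates the gain, since their Fc receptors could compete with C1q. That would require them to occupy much of the bound antibody, yet they engage it only at cell contacts. Both C2 arms lack them equally, and the variant acts downstream of C1q, so their absence cannot create the difference.

I expect more lysis with the variant for both antibodies. Rituximab clusters CD20 and recruits C1q well, so it should rise from substantial lysis towards the maximum. Obinutuzumab initiates complement weakly, so it should rise from a low baseline, possibly by a larger factor, without necessarily catching up.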